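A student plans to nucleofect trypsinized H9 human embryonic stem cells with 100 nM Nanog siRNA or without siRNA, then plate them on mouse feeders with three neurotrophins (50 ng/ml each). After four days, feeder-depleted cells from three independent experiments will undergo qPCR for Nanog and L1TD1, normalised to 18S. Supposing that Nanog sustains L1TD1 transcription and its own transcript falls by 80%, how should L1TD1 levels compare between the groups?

If this experiment misled me despite a convincing knockdown, where would the fault lie? I would look first at the comparator, which receives the electrical pulse but no RNA. It cannot reveal whether 100 nM of any duplex stresses or differentiates the cells. To mimic the expected result, though, that effect would have to lower an abundant stem cell transcript substantially, four days later. Short siRNAs provoke little interferon response in embryonic stem cells, this dose is ordinary for nucleofection, and both groups share the much greater stresses of trypsin and electroporation. I think a large generic effect is unlikely, although a non-targeting siRNA would be a useful addition.

My other suspect is 18S, because the assay will also detect mouse RNA. If knockdown left fewer human cells, residual feeders would dilute both human transcripts. Yet even a rise from 5% to 15% feeder RNA would lower the readings by only about a tenth. Faking a halving would require roughly half the sample to be mouse RNA, which is implausible after reasonable depletion.

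With Nanog sustaining transcription, and four days allowing existing Nanog protein and L1TD1 message to turn over, I expect L1TD1 to be clearly lower in the Nanog siRNA group. The fall need not match 80%, since residual Nanog and factors such as Oct4 and Sox2 may maintain some expression. That result would support dependence on Nanog, although it would not separate direct regulation from the differentiation that Nanog loss induces.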